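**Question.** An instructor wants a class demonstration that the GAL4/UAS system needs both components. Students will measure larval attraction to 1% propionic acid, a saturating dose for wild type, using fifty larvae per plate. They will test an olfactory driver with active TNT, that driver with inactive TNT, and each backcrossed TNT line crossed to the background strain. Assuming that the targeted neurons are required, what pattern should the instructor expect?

**Model answer.** The demonstration treats half of a two-part system as inert. Yet a transgene may be weakly expressed without its activator, or disturb the place where it sits, and breeding into a common background removes neither problem.

The ideal pattern is one low group and three high ones. However, active UAS-TNT can apparently diminish attraction at this dose by itself, for reasons not yet established. A second group may therefore be low, by an unpredictable amount, and students comparing only active with inactive TNT would overestimate the effect of silencing.

The instructor should try the three controls beforehand at several concentrations, including 5%, and use the lowest at which all are clearly and equally attracted. Students should attribute a deficit to the neurons only when the silenced group differs from both driver with inactive TNT and active TNT alone.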